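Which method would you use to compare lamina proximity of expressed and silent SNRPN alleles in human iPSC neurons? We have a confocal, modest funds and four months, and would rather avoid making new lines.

I'd use 3D DNA FISH for SNRPN with nascent RNA FISH and lamin B1 staining, which works in your existing lines.

Use a locus BAC to find both alleles, and oligos against SNRPN introns or the SNORD116 host transcript to mark the expressed paternal one. The latter forms a bright cloud in neurons. Fix in 4% paraformaldehyde for 10 minutes, image RNA and lamin at 0.2 µm steps, then RNase treat, denature, hybridize the BAC and revisit the same cells.

Measure from each DNA centre to the lamina, comparing alleles within about 100 nuclei from each of three differentiations. Confirm that imprinting is intact first, and pilot on iPSCs while the neurons mature. In the neurons, check that the RNA consistently adjoins one BAC signal, as expected, since a focus away from both cannot identify the expressed allele.

Lamin CUT&RUN is an alternative if you have phased SNPs, but gives population enrichment without distances.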